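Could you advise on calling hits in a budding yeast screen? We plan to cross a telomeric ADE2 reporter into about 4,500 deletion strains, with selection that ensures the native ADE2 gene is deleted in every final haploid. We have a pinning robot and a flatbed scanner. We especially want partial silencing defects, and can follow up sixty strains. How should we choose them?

A surviving native ADE2 would mask the reporter, but your selection takes care of that.

I would think harder about seeking small effects across so many genotypes. When a visible trait depends on several processes, slight changes in it may come mostly from processes you aren't studying. The extremes can be trustworthy while the middle of the ranking is not.

The obvious trait here is red pigment, which depends on metabolism and vacuolar storage as well as on the reporter. Taking the pinks could therefore fill your sixty places with strains that silence normally. With pericentromeric ade6+ in fission yeast, colour and growth without adenine find strong defects about equally well, but intermediate growth is about four times richer in known silencing genes than intermediate colour, probably because many deletions alter pigment alone. That evidence is thin, and for your organism it is only grounds for suspicion.

So pin in quadruplicate onto both adenine-free and low-adenine medium, including wild type, a strong silencing mutant and a mild one. Read growth when the mild control separates from wild type. If telomeric leakiness prevents that, growth won't serve. Otherwise, sort each readout into four classes, and divide the known silencing genes in each class by its total strains. If the pattern carries over, intermediate growth should clearly beat pink. In that case, shortlist the two strongest growth classes, with no colour requirement and no quota for pink colonies.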